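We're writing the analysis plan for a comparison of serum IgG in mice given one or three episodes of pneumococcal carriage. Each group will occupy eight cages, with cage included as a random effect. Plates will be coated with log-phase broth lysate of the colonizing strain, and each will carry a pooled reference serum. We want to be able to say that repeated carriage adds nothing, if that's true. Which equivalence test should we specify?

Best answer: People will usually ask about cage mates not being independent, but your model already covers that.

An equivalence claim also needs a measurement that could have seen the difference, and yours uses cells from one environment to detect a response to cells from another. Protein content shifts with environment. Responses to targets depleted in the test material contribute little signal, and no statistical procedure restores them.

Each episode exposes your mice to pneumococcal aggregates and biofilms. If later episodes boost antibodies to antigens typical of that state, log-phase lysate will probably register little of the gain. You could pass an equivalence test and wrongly report that repetition adds nothing.

Carriage-induced IgG gives more signal on biofilm lysate than on broth lysate, as long as the coating strain makes a good biofilm, so write both into the plan. Check the strain with crystal violet, harvest washed 24-hour dish cultures and broth at OD 0.3–0.5, lyse them identically, and coat each at 2 µg/mL. There is no established factor for converting one reading to the other, so every serum needs both, at an unsaturated dilution. Report each mouse's background-corrected biofilm-to-broth ratio too, but don't base the test on it, because it becomes unstable as the broth signal nears background. Then specify two one-sided tests against a preset margin for each coating, and claim equivalence only if it holds on both.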